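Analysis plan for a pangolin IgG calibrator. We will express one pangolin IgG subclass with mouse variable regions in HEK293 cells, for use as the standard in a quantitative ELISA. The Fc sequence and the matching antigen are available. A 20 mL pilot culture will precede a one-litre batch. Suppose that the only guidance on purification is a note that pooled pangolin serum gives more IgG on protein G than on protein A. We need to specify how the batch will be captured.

Serum recovery figures arise from a mixture of antibodies, whereas our culture will contain one Fc. The two can point different ways: flying fox family serum can prefer protein G, yet recombinant black flying fox IgG1 purifies on either resin. Other serum subclasses may favour G, or IgG1 may itself favour G while binding A adequately, and neither account has the edge. The pangolin note therefore cannot exclude protein A.

We will align our Fc with human IgG1 and begin with a resin whose contact residues are largely conserved, such conservation being the likeliest reason the bat antibody binds both. Measured recovery will override the alignment.

Equal volumes of clarified pilot supernatant will go onto small columns of both resins, below capacity. We will compare heavy chain in load, flow-through and eluate on a reducing gel, correcting for fraction volumes. We will then compare antigen binding at equal amounts of intact IgG.

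If substantial antibody escapes protein A but is retained by G, the batch goes on G. If protein A recovers active antibody well, we will use A.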